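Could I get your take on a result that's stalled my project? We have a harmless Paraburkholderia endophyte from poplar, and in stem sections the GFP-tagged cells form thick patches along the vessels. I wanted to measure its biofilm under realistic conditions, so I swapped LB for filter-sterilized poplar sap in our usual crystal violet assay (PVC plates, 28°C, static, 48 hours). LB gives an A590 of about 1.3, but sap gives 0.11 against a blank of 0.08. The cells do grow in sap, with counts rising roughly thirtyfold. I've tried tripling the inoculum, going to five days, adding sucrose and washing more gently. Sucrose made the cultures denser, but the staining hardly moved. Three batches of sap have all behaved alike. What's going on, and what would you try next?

My best bet is that PVC is the wrong surface. In the plant, your cells attach to cellulose and lignin, and the adhesins they make in sap may not grip plastic. Sucrose raising density without staining argues against simple starvation.

I'd mimic the vessel wall with dopamine-conjugated carboxymethyl cellulose, in which dopamine acts as the anchor. Dissolve it at 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, leave it on glass overnight at 37°C and rinse three times. This can raise coverage in sap severalfold, but may not work on PVC or for your strain.

To check, incubate coated and bare glass, sterile poplar xylem slivers, cellulose filter paper and PVC pieces in sap, with an LB set alongside. Use triplicates, start at an OD600 of 0.05, and image GFP at 24 and 48 hours, before and after rinsing. Include uninoculated pieces, since wood autofluoresces. Skip crystal violet, which stains wood, paper and possibly the coating, and quantify by bath sonicating the rinsed pieces and plating.

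If only coated glass, wood or paper is colonized, that's your new assay. If everything stays sparse, the cells may need the continual supply that vessels provide, so replace the sap every 12 hours or use slow flow. Floating clumps would suggest that they aggregate but anchor poorly. Collected, filtered sap may also lack something needed for attachment, so check its pH against fresh sap and try 1 mM calcium chloride.

Before setting up, look at an unwashed sap well, since small attached patches can fall below crystal violet's detection limit. If nothing works in plates, perfuse inoculated stem segments with sap and score GFP coverage in sections.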